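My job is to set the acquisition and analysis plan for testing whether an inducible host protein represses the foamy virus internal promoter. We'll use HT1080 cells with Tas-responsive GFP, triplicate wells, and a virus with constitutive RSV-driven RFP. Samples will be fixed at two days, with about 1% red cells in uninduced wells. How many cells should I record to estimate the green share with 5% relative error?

The precision rests on cells that clear two hurdles, infection and then a response to it. A signal with an additional condition attached can miss much of what is really there. A repaired cathepsin B relative, for instance, can cut proteins yet go unlabelled by the standard probe, possibly because it binds the probe poorly.

My additional condition is that the genome must make Tas. If I treated that as routine in permissive cells and assumed half would manage it, I'd record too few green events, especially after induction.

Even without inhibition, only about a tenth of constitutively red cells are green at two days. For 400 double positives, giving roughly 5% error, I need 400/(0.01 × 0.1), or 400,000 cells. If repression lowers the share to 1%, I need four million, and more if the red fraction also falls. I'll therefore pilot and size each condition separately. With Tas-linked RFP, the silent or defective majority would vanish, and repression would appear as lost titer with overlap still high. With our marker it should appear mainly in the share, so I'll report both RFP titer and green share for every well.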